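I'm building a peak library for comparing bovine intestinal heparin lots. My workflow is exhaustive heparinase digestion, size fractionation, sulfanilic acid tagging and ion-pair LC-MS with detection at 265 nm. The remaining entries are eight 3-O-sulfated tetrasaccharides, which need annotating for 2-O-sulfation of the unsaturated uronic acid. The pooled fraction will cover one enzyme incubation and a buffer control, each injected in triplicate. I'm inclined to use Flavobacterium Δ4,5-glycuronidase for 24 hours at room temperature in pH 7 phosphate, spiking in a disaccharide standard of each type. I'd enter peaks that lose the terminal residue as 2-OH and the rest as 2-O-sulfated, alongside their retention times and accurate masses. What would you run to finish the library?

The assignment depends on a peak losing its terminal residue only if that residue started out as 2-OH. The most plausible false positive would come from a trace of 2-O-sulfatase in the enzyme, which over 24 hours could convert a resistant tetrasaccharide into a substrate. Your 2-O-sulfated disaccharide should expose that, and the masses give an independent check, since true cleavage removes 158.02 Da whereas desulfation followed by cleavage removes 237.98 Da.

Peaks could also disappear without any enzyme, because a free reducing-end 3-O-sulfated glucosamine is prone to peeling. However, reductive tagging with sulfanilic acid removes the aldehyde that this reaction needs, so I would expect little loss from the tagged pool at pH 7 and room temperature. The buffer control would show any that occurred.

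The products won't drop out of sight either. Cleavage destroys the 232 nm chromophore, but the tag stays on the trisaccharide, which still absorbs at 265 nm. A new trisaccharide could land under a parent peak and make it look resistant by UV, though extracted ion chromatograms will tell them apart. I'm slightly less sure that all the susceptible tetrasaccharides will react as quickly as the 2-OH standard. That doubt matters, because every peak that fails to react would become a sulfated entry. I need to ask whether a free 2-OH guarantees cleavage or merely permits it, and a disaccharide cannot answer that for a larger, differently sulfated molecule. Nor can general principles. It took experiments, still limited in scope, to indicate that many 3-O-sulfated tetrasaccharides with a free 2-OH stay intact, even while a standard digests completely. Your library could therefore overstate 2-O-sulfation substantially.

I would probe the position directly by giving the single incubation to Δ4,5 2-O-sulfatase, with the same standards, buffer control and triplicate injections. Annotate a peak as 2-O-sulfated if it falls while a product 79.96 Da lighter rises at another retention time, which excludes loss in the ion source. Match losses to gains across the whole trace, as some products may coincide with existing members of the pool. Provided the sulfated standard reacts, list the peaks that are not depleted as probable 2-OH compounds.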